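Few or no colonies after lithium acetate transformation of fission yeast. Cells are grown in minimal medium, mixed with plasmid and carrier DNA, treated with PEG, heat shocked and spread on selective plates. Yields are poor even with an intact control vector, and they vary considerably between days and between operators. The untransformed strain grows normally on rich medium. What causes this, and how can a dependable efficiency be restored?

The likeliest causes are inconsistent culture condition and aging PEG, since both vary between days and people. Check these in order:

- Cells near stationary phase transform poorly. Use a fresh streak and harvest at 0.5 to 1 × 10^7 cells/ml.
- PEG solutions concentrate by evaporation and pipette badly. Make fresh 40% PEG 3350 or 4000 in 0.1 M lithium acetate/TE, and mix thoroughly with the cells.
- Carrier works best single stranded. Boil it for five minutes and chill on ice.
- Heat shock varies with equipment, so use a checked water bath.

Wash the cells in water, then lithium acetate/TE. Combine 10^8 cells in 100 µl with 20 µg carrier and 0.1 to 1 µg plasmid. After ten minutes, add 260 µl PEG solution and incubate for an hour at 30 °C. Add 43 µl DMSO, heat at 42 °C for five minutes, wash gently and plate. Antibiotic markers need overnight nonselective recovery first. Expect thousands of colonies per microgram of replicating plasmid.

To locate the fault, split one culture between old and fresh reagents, and plate dilutions on rich medium before and after treatment. Heavy killing implicates handling, while good survival implicates uptake or selection. Streak an established transformant to check that the selective plates contain every other required supplement. If yields remain low, switch to electroporation.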